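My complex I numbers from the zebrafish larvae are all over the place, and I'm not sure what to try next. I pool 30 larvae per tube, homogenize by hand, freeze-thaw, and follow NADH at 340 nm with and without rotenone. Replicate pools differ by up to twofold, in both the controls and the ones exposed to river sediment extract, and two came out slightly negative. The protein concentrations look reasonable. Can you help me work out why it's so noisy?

Most likely you're subtracting two large, similar rates. Whole larval homogenate has plenty of rotenone-insensitive NADH oxidation, so small errors swamp complex I and can push it below zero.

To check, run one spare homogenate four times with and without rotenone, and look at the raw traces.

- If rotenone removes less than about a third of the rate, background is the problem. Homogenize in cold sucrose buffer, spin at 600 g for 10 minutes, then pellet the supernatant at 12,000 g for 10 minutes. Use 60 to 100 larvae if the pellet is too small.
- If the repeats agree but pools don't, suspect uneven disruption, since NADH can't enter intact mitochondria. Fix the volume and stroke count, resuspend the pellet in 25 mM phosphate with 5 mM magnesium chloride, and give every tube three freeze-thaw cycles.
- If traces wander or jump, suspect scattering from debris and pigment. The slow spin should help, as will keeping the starting absorbance below about 1.2.

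For the next run, I'd use 50 mM potassium phosphate at pH 7.5, 3 mg/mL fatty acid-free BSA, 100 µM NADH and 0.3 mM KCN, with or without 10 µM rotenone and with ethanol matched. Equilibrate at 28 °C, record a two-minute baseline, start with 60 µM ubiquinone-1 and read for three to five minutes. Try 20 and 40 µg protein per mL to confirm that the net rate doubles. Rotenone sticks to cuvettes, so rinse with ethanol or keep a separate set.

Measure citrate synthase on each preparation too, because yolk protein can make concentrations look fine while mitochondrial yield varies. Match larval stages, and keep the negative values in your analysis, as dropping them biases the mean.

If the signal is still too small, switch to the DCPIP-coupled assay at 600 nm, which is about three times as sensitive and suffers less from scattering.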